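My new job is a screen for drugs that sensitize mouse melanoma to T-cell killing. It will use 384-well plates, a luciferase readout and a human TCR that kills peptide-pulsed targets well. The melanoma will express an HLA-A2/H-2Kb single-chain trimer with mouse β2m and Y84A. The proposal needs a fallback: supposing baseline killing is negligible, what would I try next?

I'm assuming that a standard recipe survives transfer to a molecule made from two species. When such a transfer fails, the nearest alternative recipe may fail too, because it keeps most of the same parts. Here that alternative is the disulfide trap. A second blank could persuade me that the melanoma resists killing, and I'd be screening drugs on cells that the T cells can't see.

With mouse β2m, both Y84A and the trap can leave this chimera wholly unrecognized. My next construct should therefore have human β2m, tyrosine retained at 84, H74L and no cysteine in the peptide linker. The reason for the failure is unknown, as is the change that rescues it, so I'll adopt them together. In fact, I'll build this version first. Since support is limited, I'll stain for human β2m and require killing above an irrelevant-epitope trimer before dispensing any drugs.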